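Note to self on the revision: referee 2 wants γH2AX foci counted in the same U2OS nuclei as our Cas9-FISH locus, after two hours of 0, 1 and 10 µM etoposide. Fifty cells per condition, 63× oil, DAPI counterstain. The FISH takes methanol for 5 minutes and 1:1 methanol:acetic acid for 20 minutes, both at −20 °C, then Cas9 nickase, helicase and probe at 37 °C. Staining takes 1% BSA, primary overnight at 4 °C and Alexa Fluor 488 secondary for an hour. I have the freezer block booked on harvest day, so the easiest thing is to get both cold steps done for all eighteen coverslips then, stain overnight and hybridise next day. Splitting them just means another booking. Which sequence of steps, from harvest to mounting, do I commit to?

The foci must survive from harvest until they are imaged. Cold methanol precipitates proteins in place and permeabilises the cells, and γH2AX generally stains well afterwards. The next bath is less benign. Histones are acid soluble, and twenty minutes in 50% acetic acid, with nothing crosslinked, could carry H2AX off the chromatin and into the discarded fixative, though labs differ on how much staining is lost. The cold may limit this, but partial loss would still remove dim foci and could make 1 µM etoposide resemble the control, while DAPI and FISH looked normal. That risk outweighs the saved booking.

Formaldehyde at harvest would anchor the histones, but crosslinks could obstruct Cas9 and the helicase, so the FISH would need revalidating. Staining after hybridisation leaves the acid problem untouched. The nickase itself is no concern, since fixed cells cannot mount a damage response to its nicks.

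Staining between the two cold steps presents the antibody with the epitope before any extraction, and a night at 4 °C should do little to the target DNA. The bound antibodies then meet the acid, however. Alexa Fluor 488 should tolerate it, but the antibodies could dissociate or leave with the histone, so the count should not depend on their staying put.

Make the second booking. At harvest, rinse, fix in methanol for 5 minutes at −20 °C, rehydrate, block in 1% BSA and apply primary overnight at 4 °C. Next day, wash, apply secondary for an hour and add DAPI. Image the foci in buffer at 63×, using gridded coverslips so that the same nuclei can be found again. Then give the 20 minutes in methanol:acetic acid at −20 °C, wash, run the nickase, helicase and probe steps at 37 °C, restain with DAPI, mount and image the locus in the recorded fields. Confidence is high that this order protects the counts, although how much signal the acid would remove is unknown.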